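Dear student,

"Left or right makes no difference," someone might say of pooled rubber-hand ratings. When a fake hand and a visible real one are stroked together, people can feel touch on both and own both. A wrong-sided fake reduces ownership but seems to leave touch high, so the combined score hides the drop.

Likewise, kidney cells without the protein Rac1 overactivate a contraction signal shortly before division, but cells in other phases swamp that excess in a bulk extract. Each time, something unchanged conceals something that changed.

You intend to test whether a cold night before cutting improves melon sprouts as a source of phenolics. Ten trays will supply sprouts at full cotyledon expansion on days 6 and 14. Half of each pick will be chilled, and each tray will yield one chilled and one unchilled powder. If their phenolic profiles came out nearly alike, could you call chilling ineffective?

Each powder contains two cohorts, just as the score contains two sensations and the extract several phases. Chilling might enrich the smaller cohort considerably and scarcely move the blend, so you could discard a treatment that works on one pick.

I don't know whether cold acts so selectively, but salt can. Melon sprouts ready a week apart can respond differently to it, and can differ from each other more than the treatments do, despite their matching cotyledons. Make four powders per tray: early and late, chilled and unchilled, each at least 0.1 g. For every compound, fit chilling, cohort and their interaction, including a random tray effect, and examine the confidence interval for chilling within each cohort before calling it ineffective.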